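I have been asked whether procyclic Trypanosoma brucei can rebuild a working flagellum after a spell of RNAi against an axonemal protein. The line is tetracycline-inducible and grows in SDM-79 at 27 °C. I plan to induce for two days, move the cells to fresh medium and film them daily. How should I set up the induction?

I need this switch to go off as well as on. Washing only dilutes a trigger, so the further I exceed the effective dose, the likelier it is that an active amount stays behind. Leftover inducer could keep my protein scarce, and I would blame poor swimming on an inability to rebuild.

In bloodstream forms, the choice for reversible VSG arrest is minimal doxycycline. About 300 pg/ml arrests fully yet permits recovery, whereas tetracycline needs about 2 ng/ml and reportedly varies more. Procyclics may differ, so that is only my starting point.

I'll test 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline in medium with tetracycline-free serum, beside routine induction, going higher if necessary. I'll take the lowest dose giving the full defect in every repeat, then check that the mRNA returns after washing before I interpret any films.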